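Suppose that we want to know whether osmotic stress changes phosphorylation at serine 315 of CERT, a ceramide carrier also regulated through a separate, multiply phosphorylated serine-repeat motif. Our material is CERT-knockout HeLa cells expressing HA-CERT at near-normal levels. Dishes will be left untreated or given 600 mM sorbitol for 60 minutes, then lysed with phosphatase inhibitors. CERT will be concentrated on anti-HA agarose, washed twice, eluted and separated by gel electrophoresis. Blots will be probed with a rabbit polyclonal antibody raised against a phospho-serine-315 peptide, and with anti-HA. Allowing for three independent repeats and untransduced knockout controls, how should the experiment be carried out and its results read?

I first ask what else the antibody might see. Knockout cells reveal bands from the beads and from proteins that stick to them, while electrophoresis separates most true binding partners from CERT. They cannot exclude recognition of CERT's own serine-repeat phosphates. However, that motif has a different sequence from the region around serine 315, and an antibody would need substantial general phosphoserine reactivity for it to dominate. That is unlikely for a properly purified phosphopeptide antibody. Unless this batch is already validated, I would run an S315A mutant once, with and without sorbitol, to confirm the assignment.

I also consider that changes in the serine-repeat motif can shift CERT's mobility. This would distort the answer only if I measured one part of the doublet, so I would integrate the whole CERT region in both channels.

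I would grow matched, subconfluent dishes and give them warm medium with or without sorbitol for 60 minutes, treating the knockout controls likewise. After a quick ice-cold rinse, I would lyse immediately in detergent with phosphatase and protease inhibitors, clear the lysates and save some input. Equal amounts of protein would go onto anti-HA agarose in the cold, followed by two washes containing inhibitors and elution in SDS sample buffer. I would run each repeat on one gel, block with albumin, and detect phospho-serine 315 and HA in separate fluorescent channels or on duplicate blots, within the linear range.

For each repeat, I would divide the background-corrected phospho signal by HA and compare sorbitol with untreated cells. The knockout lanes should be blank at CERT's position. A consistently higher ratio means that stress increases serine 315 phosphorylation, a lower one means that it decreases it, and a similar one means no detectable change at 60 minutes. The design should answer the question, giving relative phosphorylation rather than absolute occupancy.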